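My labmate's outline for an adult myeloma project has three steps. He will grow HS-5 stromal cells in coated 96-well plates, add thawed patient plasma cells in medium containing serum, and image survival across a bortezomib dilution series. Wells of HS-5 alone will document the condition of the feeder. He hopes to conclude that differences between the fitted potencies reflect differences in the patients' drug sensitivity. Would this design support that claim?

It needs one more check, because wells of HS-5 alone cannot show what happens under the patient cells. Thawed pediatric acute leukemia cells in fresh serum-free medium can detach hTERT-immortalized mesenchymal stroma while stroma-only wells remain intact, and potencies from strongly detached cultures are unreliable. Neither that effect nor its remedy can be assumed for myeloma, HS-5, serum, or larger coated wells, so he should pilot his own system.

Have him condition medium on separate feeder dishes for three days and centrifuge it. He should divide one thaw between fresh and conditioned medium, with the latter supplying one third of the final well volume. Both go in replicate on one plate, beside feeder-only wells given matching additions. He should image at 24 and 96 hours, try several samples, and compare survival and potency wherever both layers hold.

If fresh-medium cocultures stay intact, he can keep his protocol. If only they detach, conditioned medium works for that sample. He should inspect every coculture before dosing and at readout, and compare patients using intact cultures only.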